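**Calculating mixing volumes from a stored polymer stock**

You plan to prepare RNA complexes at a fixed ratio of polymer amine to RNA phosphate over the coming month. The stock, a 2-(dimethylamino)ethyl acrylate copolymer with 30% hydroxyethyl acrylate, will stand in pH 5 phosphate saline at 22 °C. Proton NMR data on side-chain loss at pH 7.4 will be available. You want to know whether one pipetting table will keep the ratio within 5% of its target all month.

**Likely problem:** The true ratio will fall below target as amine side chains hydrolyse. Scaling the pH 7.4 rate tenfold per pH unit hides this, because it predicts 250-fold protection at pH 5 when you get only about tenfold. Loss is also fastest just after dissolving, so a long-term average overstates the amine left in a young stock.

**Fix:** Tie the table to a maximum stock age measured at pH 5. Follow the released dimethylaminoethanol fraction x by NMR over the first few days at 22 °C. Fit the initial slope k1 of −ln(1 − x) against time, and set the maximum age to −ln(0.95)/k1. Expect around three days, though losses this small give only a rough figure. The polymer-bound amine at any age is the starting amount multiplied by 1 − x.

**Check:** Record pH and a spectrum for the actual stock when fresh and at that age. If pH has drifted, strengthen the buffer and repeat. If loss is under 3%, leaving two points for NMR error, keep one table and renew the stock at that age. Otherwise, keep the table and renew the stock sooner.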